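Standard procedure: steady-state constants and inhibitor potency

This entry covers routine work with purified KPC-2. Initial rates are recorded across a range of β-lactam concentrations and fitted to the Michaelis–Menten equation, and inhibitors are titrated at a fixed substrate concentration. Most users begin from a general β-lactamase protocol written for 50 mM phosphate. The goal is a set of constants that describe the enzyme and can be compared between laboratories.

1. Replace the general protocol's buffer with 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA at pH 7.0. This matters most, because phosphate is a competitive inhibitor of KPC-2 with a Ki around 7 mM. At 50 mM, expect Km and IC50 to read several times too high.
2. Limit phosphate from stocks to under 0.5 mM, since even a few millimolar shifts Km.
3. Collect replicated curves at buffer concentrations spanning 10 to 100 mM at one pH. A single curve looks hyperbolic whether or not the buffer interferes.
4. Add NaCl to give every mixture the same I = ½Σcz², where c is each ion's concentration and z its charge. Include counterions. Otherwise, salt effects confuse the result.
5. Fit everything to v = Vmax[S]/(Km(1 + [B]/Ki) + [S]), where [B] is buffer concentration, and compare with mixed inhibition by an extra-sum-of-squares F-test. Stay well below the resulting Ki.
6. Check each substrate, because the evidence is firmest for cephalothin. If you need phosphate to reproduce older work, label the constants as apparent.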